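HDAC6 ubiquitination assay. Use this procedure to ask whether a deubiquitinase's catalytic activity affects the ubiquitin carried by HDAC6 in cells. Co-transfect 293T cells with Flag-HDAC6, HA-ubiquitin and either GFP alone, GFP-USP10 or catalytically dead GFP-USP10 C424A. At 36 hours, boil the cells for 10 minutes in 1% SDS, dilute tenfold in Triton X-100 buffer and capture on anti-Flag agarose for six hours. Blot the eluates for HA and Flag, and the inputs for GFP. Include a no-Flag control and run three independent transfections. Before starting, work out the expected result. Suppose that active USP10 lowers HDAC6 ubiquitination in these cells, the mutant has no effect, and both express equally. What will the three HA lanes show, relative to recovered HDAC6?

Relative to recovered Flag-HDAC6, expect a strong HA smear extending upward from HDAC6 with GFP alone, a weaker smear with active USP10, and a smear like the GFP control with C424A. The no-Flag control should be nearly blank.

Boiling in SDS stops deubiquitination and strips away binding partners, so the HA signal represents ubiquitin covalently attached to HDAC6. Because both USP10 proteins express equally, their difference reflects catalytic activity. Could USP10 act through another enzyme in the cell? It could, but that route would give the same lanes and the same answer to the question asked: USP10's catalytic activity lowers the ubiquitin carried by HDAC6 in cells.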